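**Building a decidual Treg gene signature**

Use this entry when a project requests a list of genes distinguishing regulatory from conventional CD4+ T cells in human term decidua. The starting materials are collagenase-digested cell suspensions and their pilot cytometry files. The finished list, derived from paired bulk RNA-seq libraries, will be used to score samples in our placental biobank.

Each library comes from a sorted fraction, so the gates shape the signature.

1. Sort Tregs as CD25-high CD26-low, because some express CD127 in decidua. Reserve CD25/CD127 gating for blood.
2. Leave a gap, then collect CD25-low/intermediate comparators, including PD-1-high cells. These are probably conventional effectors, and omitting them can make shared activation genes look Treg-specific.
3. Compare both Treg gates for purity and recovery using FOXP3/Helios-stained aliquots from several donors, because laboratories report mixed results.
4. Allow for contaminating transcripts when selecting genes, since sorting only enriches Tregs.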